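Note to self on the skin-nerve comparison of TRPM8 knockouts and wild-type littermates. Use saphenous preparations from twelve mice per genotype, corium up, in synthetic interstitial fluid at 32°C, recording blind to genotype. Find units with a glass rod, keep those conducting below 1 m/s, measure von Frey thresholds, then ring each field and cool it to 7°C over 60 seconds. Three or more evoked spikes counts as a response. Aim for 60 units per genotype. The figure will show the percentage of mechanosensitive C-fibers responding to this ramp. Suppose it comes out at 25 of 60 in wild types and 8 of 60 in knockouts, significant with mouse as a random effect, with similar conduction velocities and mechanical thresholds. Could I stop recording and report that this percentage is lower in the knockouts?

The first thing to consider is which fibers get into the sample. A cold receptor that ignores the glass rod is never found, and many TRPM8-rich endings are mechanically insensitive. That would matter for a claim about all cold-sensitive afferents, but your figure is explicitly about mechanosensitive C-fibers. Could the knockout change which of those you pick up? The search is identical and blind, and similar conduction velocities and von Frey thresholds give no sign that you sampled different populations.

Once found, an ending is prodded, enclosed in a ring and cooled by 25°C over a minute. That takes it well through the range where TRPM8 opens, and far enough to recruit other cold mechanisms, so eight responders in the knockouts are no contradiction. Near 7°C, some endings may stop firing as their sodium channels slow or inactivate, but they have already passed through the warmer part of the ramp, and both genotypes face the same cooling. Any sensitization from the mechanical testing is likewise part of a shared procedure.

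The three-spike cutoff could classify a weakly responding knockout fiber as a nonresponder. That would complicate a claim that cold sensitivity was abolished in those fibers, but you are reporting the proportion that meets a fixed criterion. Developmental changes in the knockout would also bear on the mechanism without altering that observation.

The remaining concern would be a few unusual animals supplying most of the responses. You have twelve mice per genotype, littermate controls and a difference that holds with mouse as a random effect, which addresses it. The effect is also large, at about 42% against 13%, and 60 units per genotype is your planned sample, so you would not be stopping early on a favourable result.

Yes, I would stop with high confidence and report that the percentage of mechanosensitive C-fibers responding to this ramp is lower in TRPM8 knockouts.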